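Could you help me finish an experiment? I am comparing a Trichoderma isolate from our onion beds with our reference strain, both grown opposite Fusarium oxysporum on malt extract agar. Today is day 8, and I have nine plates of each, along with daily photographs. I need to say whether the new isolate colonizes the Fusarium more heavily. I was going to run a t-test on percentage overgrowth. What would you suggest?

A quick test on overgrowth could report no difference even if one strain were far more abundant. Trichoderma can slip into Fusarium along the agar, out of the camera's view, and can also build denser growth without gaining area.

I would section one spare plate per strain vertically to look for this. From the other eight, lift the complete Fusarium colony, taking both its overgrowth and the mycelium lying against the agar. Stop at the colony's edge. Weigh, freeze and homogenize each one separately, and extract a known mass.

Count Trichoderma copies by absolute qPCR against tenfold standards. Choose specific primers for a target present once per genome in both strains. Include a Fusarium-only control, test diluted extracts for inhibition, and aim for 90–110% efficiency.

Your value for each plate is copies per reaction × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Run your t-test on the log10 values, and report a difference d as 10^d-fold. Note sporulation, which adds DNA. Whether the isolate protects onions will need plant tests.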